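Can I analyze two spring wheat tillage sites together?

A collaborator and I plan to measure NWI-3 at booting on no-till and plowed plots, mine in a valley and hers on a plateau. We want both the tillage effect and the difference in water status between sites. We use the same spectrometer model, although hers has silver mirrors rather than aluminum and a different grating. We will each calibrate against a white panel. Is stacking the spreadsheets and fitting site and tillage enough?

Your site term would also contain any instrument difference. Builds differing in mirrors and grating give correlated but offset NWI-3 in wheat, and panels are no guarantee against that. It has only been reported in passing, so there is no number to look up.

Meet at one site and measure the same plots at the same time, from wet canopies to dry ones. Stick to your own panels, heights, fields of view and processing. Work out (R970 − R880)/(R970 + R880) for both, then look at hers minus yours. What counts is how those differences compare with the site effect you care about, however good the correlation.

If they are trivial, stack away. If they are systematic and matter, begin by subtracting the average difference from her values, or fit a line if it shifts with the index. Test that on fresh plots, preferably another day, and include the leftover error. Don't assume it carries over to next year.

If you can't meet, or the differences are big and erratic, estimate tillage effects within each site and call the site difference confounded.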